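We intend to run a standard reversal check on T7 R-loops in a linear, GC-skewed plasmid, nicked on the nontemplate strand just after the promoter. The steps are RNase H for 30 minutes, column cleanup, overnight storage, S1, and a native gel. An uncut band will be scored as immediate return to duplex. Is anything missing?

You are judging how promptly a free-ended strand returns by looking a day later. Such strands can get caught in folds of their own, and a late probe cannot distinguish a slow escape from an instant one. Your template could lie open after RNA removal, close overnight, and be scored as never having been exposed.

The flap from a nontemplate nick often does pair with itself, probably in hairpins, so RNase H can uncover a template gap and increase S1 cleavage. How long those gaps last is unknown.

Add a tube that receives both enzymes at once, and try several delays in the sequential version. Use an S1 dose that hardly cuts nicked, untranscribed DNA, with unnicked and single-enzyme controls alongside. Look for a sharp fragment running from the upstream end to the nick, plus a smear of downstream pieces. If the simultaneous digest shows these, do not score the return as immediate, however clean the overnight lane looks.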